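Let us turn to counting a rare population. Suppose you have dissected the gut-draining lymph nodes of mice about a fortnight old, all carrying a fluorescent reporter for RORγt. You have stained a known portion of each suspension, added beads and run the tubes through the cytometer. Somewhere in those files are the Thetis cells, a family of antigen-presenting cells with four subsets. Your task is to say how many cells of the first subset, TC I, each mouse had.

Notice which subset you were asked for. TC I have the lowest RORγt of the four, and in these nodes close to half of them show no reporter signal. Start with the customary RORγt+ gate and you throw those cells away before you begin counting.

You might suggest fate mapping, but RORγt-Cre fails to label most of the cells you lost. An antibody is unlikely to help when there is so little protein. PRDM16 is low or absent, CD11c is variable, and AIRE is shared with TC III.

So we take another route. Begin with live single cells that express CD45. Remove anything bearing TCRβ, TCRγδ, CD19, B220, NK1.1, CD88 or Ly6C, along with Siglec-F-high cells. Next take the CXCR6-negative cells, which rids you of lymphoid tissue inducers. Now select high MHCII, leaving RORγt alone. You can back-gate the reporter-positive TC I to see where that line belongs. Finally, select NCAM1+ cells against a fluorescence-minus-one control, which separates them from conventional dendritic cells. Everything in that gate counts, whether it glows or not.

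For an absolute number, multiply those events by beads added over beads acquired, then divide by the fraction of the sample you stained.

Now you may look at the reporter, with a reporter-free mouse defining background. A little over half should be positive. If almost all are, hunt for a forgotten RORγt gate upstream. Write down the total and both fractions for every mouse, and resist just doubling the positives, since a treatment can shift expression while cell numbers stay put. AIRE in the negative cells supports their identity, and sorting and sequencing them is more convincing.

Our knowledge here rests on one reporter, one age and one site, so validate the gate for other ages, other tissues or inflammation. Keep RORγt gating for TC II–IV, and for matching published counts, where you should write "RORγt+ TC I".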